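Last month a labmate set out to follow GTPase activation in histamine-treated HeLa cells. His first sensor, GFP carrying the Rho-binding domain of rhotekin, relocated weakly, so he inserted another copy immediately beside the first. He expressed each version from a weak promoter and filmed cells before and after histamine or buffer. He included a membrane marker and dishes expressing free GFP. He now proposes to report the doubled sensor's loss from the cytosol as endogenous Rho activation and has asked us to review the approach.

His approach is sound. Doubling a domain causes trouble when the repeated unit is the Cdc42-binding CRIB of WASp, where adjacent copies put the sensor on the plasma membrane before stimulation, even with a weak promoter. That case calls for separating the copies with the fluorescent protein or using one copy on a dimeric tag. His repeated unit comes from rhotekin, for which repetition does improve the sensor. He can keep the construct and finish the usual analysis.

First, he should choose cells with modest expression, using the same brightness range for both versions. A large pool of unbound sensor makes real movement hard to see.

Second, he should make the routine comparison of the opening frames with free GFP and record the starting distribution.

Third, he should subtract background and measure a cytosolic region that avoids the nucleus and cell border. The time windows before and after addition should be the same for every cell.

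Fourth, he should calculate depletion as 100 × (1 − after/before). The buffer and free GFP dishes show how much apparent change comes from handling and bleaching, while the original sensor shows what the extra copy has gained him.

Fifth, he should confirm that the membrane-to-cytosol ratio climbs as the cytosol dims. Rho activation can make cells contract, so he should use the membrane marker to exclude changes caused by shape.

Finally, as with any newly built sensor, he should confirm specificity by recruiting Rho, Rac and Cdc42 activators separately and testing binding to active GTPases anchored in the nucleus, or on mitochondria if the sensor stays out of nuclei. With those ordinary controls satisfied, he can report the depletion as Rho activation.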